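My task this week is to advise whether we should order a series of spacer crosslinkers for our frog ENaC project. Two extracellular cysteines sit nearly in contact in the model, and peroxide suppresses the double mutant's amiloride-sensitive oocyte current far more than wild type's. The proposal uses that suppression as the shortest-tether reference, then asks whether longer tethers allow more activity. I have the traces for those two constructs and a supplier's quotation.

These traces come from bathing both thiols in an oxidant that can either join them or damage them separately. Separate damage can itself inhibit strongly, inflating our reference and making longer tethers look permissive by comparison.

Before ordering, I will add both single mutants and treat all four constructs alike. Two to five minutes of 10 mM DTT will screen for prior bonds. New oocytes will see 1 µM copper sulfate for about 40 seconds, washout, then a minute of DTT. That pulse may give reversible, wash-resistant linking with untouched controls. It rests on one mouse pair, and species differ, so frog wild type comes first.

Another set will see three minutes of 0.045% peroxide, one of washout and two of DTT. A single staying below wild type would betray side oxidation.

With R as fractional current retained, our whole-cell reference is approximately 1 − R_double / (R_single1 × R_single2 / R_wildtype), taken from whichever reagent best spares the controls. I will recommend buying if that effect remains large enough to compare tether lengths.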